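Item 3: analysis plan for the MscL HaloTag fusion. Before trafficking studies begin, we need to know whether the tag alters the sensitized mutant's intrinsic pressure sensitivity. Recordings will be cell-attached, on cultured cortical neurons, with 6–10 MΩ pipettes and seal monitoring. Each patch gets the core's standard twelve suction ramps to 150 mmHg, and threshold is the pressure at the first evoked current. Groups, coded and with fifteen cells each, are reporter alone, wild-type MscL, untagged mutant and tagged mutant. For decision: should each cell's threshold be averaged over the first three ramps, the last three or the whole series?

Averaging all twelve ramps would give the least noisy number if they were repeats of one measurement, and the first three have the appeal of an undisturbed cell. But MscL responds to bilayer tension, and how suction becomes tension is likely to change as a neuronal patch is repeatedly pulled to 150 mmHg.

A 6–10 MΩ pipette holds a small patch, initially supported by cortical cytoskeleton that carries part of the load. Early openings may therefore depend on when that support yields. Repeated suction tends to loosen the membrane from the cortex, letting the bilayer take the load more directly. That would be damage if you wanted the neuron's native response, but it brings you closer to the channel's intrinsic sensitivity.

The misleading outcome I would worry about is that tagged and untagged mutants look identical because both open as soon as the cortex gives way. Wild type could still need more pressure, reporter cells could be silent and every seal could hold. You would clear the tag for trafficking work on a comparison dominated by patch mechanics. The first three ramps are most exposed to this, and the whole series mixes mechanical states in proportions that vary between cells.

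Late ramps have their own risks. Leak could mimic an opening, but you are monitoring seals. Endogenous mechanosensitive currents should show up in reporter cells given the same twelve ramps, and coding protects the threshold calls. Channel rundown or continuing patch creep is less well covered, although both mutants receive the same stimulus history, and MscL is not strongly prone to inactivation. What the design doesn't guarantee is that nine ramps are enough for the patch to settle.

I would specify the mean of the last three ramps, giving one value per cell. Before decoding, plot threshold against ramp number from those same recordings. If it has leveled off by ramp ten, proceed with the comparison. If it is still moving, treat any apparent match as inconclusive and lengthen the series before clearing the tag.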